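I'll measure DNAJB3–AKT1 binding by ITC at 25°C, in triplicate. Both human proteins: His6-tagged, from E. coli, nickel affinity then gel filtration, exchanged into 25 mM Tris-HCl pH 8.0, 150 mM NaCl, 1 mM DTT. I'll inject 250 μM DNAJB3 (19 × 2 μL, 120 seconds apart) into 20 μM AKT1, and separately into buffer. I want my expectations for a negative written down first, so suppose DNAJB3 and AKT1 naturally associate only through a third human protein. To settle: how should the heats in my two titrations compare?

Let's put rough sizes on the board, assuming a 200 μL cell. We have 4 nmol of AKT1 and add 0.5 nmol of DNAJB3 per injection, ending near a molar ratio of two. Direct binding with micromolar affinity and an enthalpy of 5 to 10 kcal/mol would give a few microcalories per early injection, fading as AKT1 fills. But E. coli supplies no human bridging protein, so under our assumption that heat is missing.

Could bacterial DnaK stand in? It can accompany J-domain proteins and imperfectly folded kinases. At roughly one mole percent after two columns, though, we would have 40 pmol in the cell or 5 pmol per injection. That gives at most about 0.4 μcal in total or 0.05 μcal per injection, respectively. A convincing binding curve would need contamination obvious on a gel.

Could the tags join the proteins? His6 tags have little affinity for each other without a bridging metal. We would need micromolar nickel, and gel filtration and buffer exchange should leave far less.

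We also dilute DNAJB3 about a hundredfold at first, so any oligomers may dissociate and give heats that shrink as it accumulates. That could resemble saturation, but it happens in both titrations.

So we write down that the two titrations should match within noise, injection by injection, showing only dilution and mixing heats. With both proteins in the same batch of buffer, subtraction should leave a flat line near zero, with no saturable transition and no meaningful affinity to fit.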